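A hasty reader would blame blood vessels if deleting a gene with the mouse "vessel-specific" tool Cdh5-CreERT2 altered skin nerves. But the tool also acts in nerve sheaths, whose cells express Cdh5 too, so the effect could originate there.

Similarly, several genes used to recognise a bile acid pathway appear in stool from short bowel patients even when its products are nearly absent. Other bacteria probably supply similar genes. In both cases, a signal with several possible sources is credited to one.

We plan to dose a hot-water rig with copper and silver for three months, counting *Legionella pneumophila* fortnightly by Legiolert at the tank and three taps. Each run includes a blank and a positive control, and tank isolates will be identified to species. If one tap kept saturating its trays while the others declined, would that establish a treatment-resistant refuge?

At that tap, one indicator alone names the organism, so anything else that triggers it will lend the target its numbers and its persistence.

| Case | Indicator | Credited to | Other source |
|---|---|---|---|
| Skin | Cdh5 activity | Vessels | Nerve sheaths |
| Stool | Gene matches | Pathway carriers | Probably other gut bacteria |
| Rig | Brown or turbid wells | *L. pneumophila* | Other water bacteria |

The refuge could therefore be illusory. False positives can dominate one tap repeatedly while the tank's positives are real, and neither control shows what grew.

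Before discarding trays, test random positive wells of both sizes from each by species-specific PCR. Where any fail, test the rest and recalculate from confirmed wells. Compare each location with culture plates and qPCR of its water, and judge the dosing only from confirmed results.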